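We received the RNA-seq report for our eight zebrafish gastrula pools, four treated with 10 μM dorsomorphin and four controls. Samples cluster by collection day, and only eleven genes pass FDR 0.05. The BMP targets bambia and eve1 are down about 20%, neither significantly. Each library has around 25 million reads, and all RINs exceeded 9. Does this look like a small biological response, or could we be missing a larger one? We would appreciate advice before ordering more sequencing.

You could be missing many responsive genes because of the day effect, but my best bet is that BMP inhibition was also weak. Both bambia and eve1 depend strongly on BMP, so effective inhibition should lower them by well over 20%. I wouldn't order more reads, since your depth and RNA quality are ample.

Start with the data you have:

- Check how treatments fall across days. If each day includes both groups, ask whether day was in the model, and if not, rerun DESeq2 with the design ~ day + treatment. This can recover considerable power, although fold changes usually move little in a balanced design. If treated and control pools came from separate days, the effects cannot be separated and you need new samples.
- Plot treated against control within each day. Look for bambia, eve1, szl and id1 falling together, with chordin rising. A consistent small shift suggests partial inhibition, while large shifts on only some days suggest variable dosing or staging. A reversed pair could be a label swap.

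If the response remains small, consider timing first. Dorsomorphin dorsalizes most strongly when added before gastrulation, and a short or late exposure leaves existing transcripts in place. Then check the stock, because the free base dissolves poorly and can precipitate in medium. If you used the dihydrochloride in water, check whether the chorions were on, as they can greatly weaken its effect at 10 μM, probably by limiting access. This may not apply to the free base in DMSO. Whole-embryo pooling can dilute local responses too, but is a poor explanation for these two targets.

Before sequencing again, split one clutch between vehicle and 5, 10 and 20 μM fresh dorsomorphin, comparing your original start time with early cleavage. If you treated intact embryos, add vehicle and 10 μM groups dechorionated before dosing, in agarose-coated dishes, to see whether you can avoid a higher dose. Collect stage-matched pools for qPCR of bambia, eve1 and szl, and raise siblings to score dorsalization the next day. I'd want at least a twofold drop and a clear phenotype. If you only get that with toxicity, try DMH1, which is more selective.

Once a condition passes, sequence four to six clutches at the same depth, each split between treatment and vehicle, and extract all the RNA together.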